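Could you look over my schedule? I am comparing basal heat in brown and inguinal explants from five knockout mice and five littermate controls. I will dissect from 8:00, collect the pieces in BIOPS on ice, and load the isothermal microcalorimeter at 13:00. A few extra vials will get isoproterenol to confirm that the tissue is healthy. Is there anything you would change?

Replace the iced BIOPS with 37 °C high-glucose DMEM supplemented with stabilized glutamine, HEPES and 1% bovine serum albumin. Both depots can wait six hours in that without detectable basal loss. Your plan could cost half the brown fat baseline, even after rewarming, and the isoproterenol vials would still look healthy because stimulated output is spared.

Alternate genotypes as you dissect. Cut 4–22 mg of brown fat and 40–175 mg from a consistent inguinal region, and put each piece directly into the warm medium. At loading, weigh it and add assay DMEM, using 200 minus its mass in mg as the volume in µL. Add agonist last, seal, and equilibrate for about 45 minutes. Compare blank-subtracted heat per gram over a common window that ends before the cumulative curves level off.

For your health check, harvest additional controls just before 13:00. Within each depot, divide the earliest controls' basal output by these fresh values and report the confidence interval. Warm holding rests on little data, so a modest decline is still possible.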